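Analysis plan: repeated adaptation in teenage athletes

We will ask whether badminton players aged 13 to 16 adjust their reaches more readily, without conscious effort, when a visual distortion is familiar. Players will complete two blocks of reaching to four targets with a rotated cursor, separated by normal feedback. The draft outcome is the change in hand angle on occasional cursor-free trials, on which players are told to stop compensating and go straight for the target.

We will replace the draft outcome. In adults, interleaved probes can rise sooner on second exposure while the aftereffect declines, with the early rise supported only by marginal results examined retrospectively. We will assume that teenagers pose the same measurement risk.

Each exposure will instead comprise 100 four-reach cycles with the cursor clamped 15° off target, which players will ignore, followed by 10 no-feedback cycles. The 60-cycle washout will reverse the clamp until median direction remains within 5° of the target for six cycles, then provide at least 30 normal-feedback cycles. Pauses will be matched.

We will calculate baseline-corrected hand angle for clamp cycles 3–7, the final ten clamp cycles and the first aftereffect cycle. The early window supplies learning rate, which aftereffects cannot. Late-washout angles will also be reported, since residual adaptation can imitate savings.

Normal-feedback practice weakens even a first adaptation in adults, so randomly assigned control players will receive matched practice before their only clamp. Our primary test will compare their cycles 3–7 with the other players' second exposure.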